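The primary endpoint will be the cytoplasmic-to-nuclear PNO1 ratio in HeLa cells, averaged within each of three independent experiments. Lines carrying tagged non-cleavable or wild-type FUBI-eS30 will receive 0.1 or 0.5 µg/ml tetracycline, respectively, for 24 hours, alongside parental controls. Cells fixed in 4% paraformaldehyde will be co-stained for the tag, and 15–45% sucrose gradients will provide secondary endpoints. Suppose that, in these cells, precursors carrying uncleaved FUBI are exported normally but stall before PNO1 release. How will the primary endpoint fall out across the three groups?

PNO1 binds 40S precursors in the nucleolus, accompanies them into the cytoplasm, and returns after its release during final maturation. Because that cytoplasmic stay is normally brief, staining is mainly nuclear. Precursors that are exported but stall before release will hold PNO1 in the cytoplasm and reduce its return, and both effects raise the ratio.

Free mutant protein could conceivably disturb maturation indirectly, but unassembled ribosomal proteins are usually degraded rapidly, and the stall supposed here is on particles carrying FUBI. To reverse the prediction, a free pool would have to keep PNO1 in the nucleus, for example by blocking export, which is taken to be normal. It therefore does not change the expected result.

The cytoplasmic-to-nuclear ratio will be highest in the non-cleavable line, while the wild-type line and parental cells will have similar, low ratios. The shift should be clearest in strongly tag-positive mutant cells. We will compare the three experiment-level means per group and read a consistent mutant increase as delayed PNO1 release and recycling.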